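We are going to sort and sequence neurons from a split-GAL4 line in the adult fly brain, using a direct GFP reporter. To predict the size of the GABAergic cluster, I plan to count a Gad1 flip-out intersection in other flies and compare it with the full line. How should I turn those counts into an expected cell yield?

Predict it from the genotype you will sort. An intersection need not be a subset: in one female abdominal ganglion line, the three major transmitter intersections total almost twice the parent. Your brain line may differ, but a small Gad1 count cannot tell you, so report it separately.

Stain about six parent brains for GFP, GABA and nuclei, image identically and count blind. Divide double-positive cells by all GFP cells, multiply by your expected number of recovered cells, and use that as your rough planning figure.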